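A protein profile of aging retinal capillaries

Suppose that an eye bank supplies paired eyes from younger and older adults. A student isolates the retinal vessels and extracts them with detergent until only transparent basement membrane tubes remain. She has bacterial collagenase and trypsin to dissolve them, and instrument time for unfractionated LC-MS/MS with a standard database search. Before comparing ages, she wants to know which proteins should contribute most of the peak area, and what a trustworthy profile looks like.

A protein can produce a large peak area even when most of its sequence goes undetected. Collagen IV behaves this way in whole digests of retinal basement membrane. Its collagenase-cut helix is largely lost to a tryptic search, yet it remains a principal signal. The probable, though untested, reason is that its NC1 domains withstand collagenase and then give strong tryptic peptides.

The student should thus anticipate between about an eighth and a fifth of matrix area from collagen IV. Combined laminins may be higher. Ranking it with nidogen 1, at a few percent, would miss by a factor of three to five.

She begins by suspending the membranes from one pair of eyes in 150 µL PBS and adding 50 µL of 1,000 U/mL collagenase. After 24 hours at 37°C, she reduces and alkylates the entire mixture and trypsinizes it overnight. Keeping the liquid matters, because it holds whatever collagenase has released. She then centrifuges the sample and uses a microscope to make sure that no tubes survive.

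After desalting everything, she injects 2 µg three times and searches with trypsin specificity. She drops the cellular proteins and computes the following for each chain and family.

Share (%) = 100 × protein peak area / summed matrix peak area.

A credible profile has prominent collagen IV, about twice as much α1 signal as α2, and broadly comparable laminin α5, β2 and γ1. Feeble collagen IV should send her back to the solubilization check and the NC1 peptides. Minor chains are less dependable, and finding collagen IV α3 and α4 without α5 does not demonstrate a novel trimer.

Since the evidence behind these expectations is narrow, her own replicates must define acceptable ratios. Her percentages will describe signal, and the actual collagen content could be greater.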